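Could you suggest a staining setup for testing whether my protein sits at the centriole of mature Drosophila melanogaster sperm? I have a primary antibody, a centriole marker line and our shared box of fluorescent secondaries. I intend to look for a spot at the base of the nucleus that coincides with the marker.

Use a secondary made of chicken IgY or alpaca VHH, and examine your no-primary control in mature sperm. These reagents avoid a trap, which is that most goat and donkey IgG conjugates light up the nuclear base of those cells on their own. That signal partly overlaps the centriole, so agreement with your marker proves little, and younger cells such as spermatocytes can give no warning of it. Check the primary separately against matched nonimmune IgG, keep imaging settings constant, and leave the goat and donkey tubes in the box.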